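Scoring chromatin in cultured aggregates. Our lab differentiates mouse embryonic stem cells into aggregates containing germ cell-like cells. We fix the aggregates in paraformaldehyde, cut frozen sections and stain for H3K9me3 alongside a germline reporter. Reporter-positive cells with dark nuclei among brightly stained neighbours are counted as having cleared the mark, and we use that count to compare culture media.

1. Post-fix sections in 4% paraformaldehyde for 30 minutes at 37 °C before blocking, instead of relying on antigen retrieval. Routinely fixed embryonic germ cells can look falsely negative beside bright neighbours, and extra fixation preserves their signal.
2. Include a slide post-fixed for ten minutes at room temperature. The benefit is unestablished in aggregates, so compare before choosing.
3. Dry freshly dissociated cells in fixative and detergent, and stain these nuclear spreads as an independent check. Score clearance only when spreads and extended fixation agree.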